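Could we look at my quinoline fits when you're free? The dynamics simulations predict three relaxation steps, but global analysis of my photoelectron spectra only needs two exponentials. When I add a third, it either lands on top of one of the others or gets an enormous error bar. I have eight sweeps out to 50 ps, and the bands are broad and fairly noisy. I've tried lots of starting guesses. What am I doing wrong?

Probably nothing. Your data support two time constants, which is compatible with three steps: one may be too fast, have a similar lifetime to another, barely change the spectrum, or involve a state your probe can't ionize. More starting guesses won't help.

- Inspect the residuals against delay and energy. If they're structureless, keep two exponentials and bootstrap the sweeps for error bars.
- Generate data from the predicted kinetics with plausible spectra, your instrument response and your noise, then fit them. If two components suffice there too, test whether more sweeps or denser early delays would help before booking laser time.
- Ask for simulated photoelectron spectra, since populations aren't what you measure. Each state ionizes mainly to the cation state with the same orbital hole. If that lies beyond your probe's reach, try a higher-energy probe or transient absorption.

Meanwhile, report two resolved timescales. A good fit with the third fixed at its predicted value shows only consistency with the theory.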